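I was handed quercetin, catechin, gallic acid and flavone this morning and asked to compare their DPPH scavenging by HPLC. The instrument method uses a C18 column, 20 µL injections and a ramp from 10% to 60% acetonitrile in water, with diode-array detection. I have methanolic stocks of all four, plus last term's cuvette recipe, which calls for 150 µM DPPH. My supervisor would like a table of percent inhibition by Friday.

Each radical peak will record what survives two reactions, first with my standard in the vial and then during the watery gradient, which also turns DPPH into DPPH-H. That second loss can take a few tenths of a millimolar, sometimes a whole millimolar, so the cuvette recipe would probably leave me nothing to integrate.

My first vials will therefore hold only methanolic DPPH, at 0.5, 1, 1.5, 2, 2.5 and 3 mM, run on this exact ramp without acid. I'll graph radical area (517 nm) over DPPH-H area (330 nm) against concentration. The ratio should climb while system losses dominate and then flatten. After ruling out detector saturation, I'll choose a concentration on the flat part. I'm pencilling in 2.5 mM, although that may not transfer between columns.

The standards must rise to match, so I'll begin at 0.5 mM final and dilute the strong ones. Percent inhibition will be the drop in radical area divided by the control area, times 100. Flavone is inactive, so mixing should change neither its peak nor the radical's.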